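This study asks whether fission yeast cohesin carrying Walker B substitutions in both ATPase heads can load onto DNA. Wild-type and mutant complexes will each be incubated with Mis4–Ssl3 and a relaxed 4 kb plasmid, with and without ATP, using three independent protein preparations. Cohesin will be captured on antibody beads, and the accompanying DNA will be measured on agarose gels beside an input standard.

**Primary outcome.** Loading will be scored only after an hour in warm, concentrated salt. Cohesin that cannot hydrolyze ATP still encloses DNA between Mis4 and the Smc3 subunit, before entry into the main ring. This intermediate withstands cold salt and releases linearized DNA, so the conventional readout could make an inactive mutant look proficient.

**Processing.** Reactions will be stopped in cold 750 mM NaCl and captured at 4°C, with nucleotide omitted thereafter. After one cold 750 mM wash and three at 500 mM, equal bead portions will spend 60 minutes in 500 mM NaCl at 32°C or on ice. We will save the supernatants, wash again in cold high salt, rinse in 100 mM NaCl and elute.

**Calculation.** Genotypes will be compared on 2 × warm-retained DNA / input, less their no-ATP backgrounds. Ice values will be reported separately as total salt-resistant entrapment.

**Validity.** Wild-type ATP signal must largely persist, cohesin must remain captured, released plasmid must be intact, and surviving plasmid must leave upon linearization. Because the incubation is not calibrated for this mutant, a pilot time course will check that its signal has plateaued.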